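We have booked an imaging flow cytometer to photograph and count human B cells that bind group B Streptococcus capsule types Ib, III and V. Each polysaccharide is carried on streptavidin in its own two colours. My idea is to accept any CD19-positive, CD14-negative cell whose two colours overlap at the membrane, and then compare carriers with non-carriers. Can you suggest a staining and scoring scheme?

Pictures will help you reject debris, but overlapping colours cannot identify the receptor holding a probe. Sialic acid on these capsules apparently lets some B cells bind through Siglecs. Such cells will be CD14-negative, show both colours at the membrane and stay dark with a streptavidin decoy, so they could distort your comparison.

Once viability staining, Fc blocking and surface labelling are finished, incubate with **unconjugated anti-Siglec-9 at 10 µg/mL**. I would try 15–20 minutes on ice, though the timing has not been worked out. Without washing, add the multimers at roughly 2.5 µg/mL for 30 minutes on ice, then wash and image. Set thresholds with help from cells given no multimer.

Score a cell only when **its serotype's two colours are present and every other probe colour is absent**. Keep images of multi-type binders as a separate category, since some may be authentic.

This block has only modest support. Image a few donors with and without it, looking for that category to contract while the single-type categories hold steady.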